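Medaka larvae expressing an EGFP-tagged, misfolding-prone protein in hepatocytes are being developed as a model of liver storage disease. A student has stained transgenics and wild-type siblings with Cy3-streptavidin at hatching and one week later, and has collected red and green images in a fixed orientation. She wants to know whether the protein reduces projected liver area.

**Why might measuring every liver in red mislead her?**

Streptavidin reveals biotin within hepatocytes, so diseased cells may stop staining while healthy controls stay bright. Zebrafish livers overexpressing UHRF1 do this between days 5 and 7. Lost signal would read as lost tissue, and excluding dark larvae would remove the affected animals.

**What should she do if older transgenics have green liver that lacks red?**

She should confirm that siblings from the same batch stained normally. Then, in transgenic hatchlings showing both signals, she should outline each liver independently in each color and calculate d = ln(green area / red area). If exp(mean d) has a confidence interval close to one, relative to the expected effect, and d is unrelated to size, she can measure transgenics in green and siblings in red at both ages. Otherwise, she needs histology or an independent reporter in both groups.

**What limits should she report?**

The substitution rests on one zebrafish model and assumes later agreement. EGFP may miss silenced tissue, so some older livers need anatomical confirmation. She should name each group's label and list staining loss separately.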